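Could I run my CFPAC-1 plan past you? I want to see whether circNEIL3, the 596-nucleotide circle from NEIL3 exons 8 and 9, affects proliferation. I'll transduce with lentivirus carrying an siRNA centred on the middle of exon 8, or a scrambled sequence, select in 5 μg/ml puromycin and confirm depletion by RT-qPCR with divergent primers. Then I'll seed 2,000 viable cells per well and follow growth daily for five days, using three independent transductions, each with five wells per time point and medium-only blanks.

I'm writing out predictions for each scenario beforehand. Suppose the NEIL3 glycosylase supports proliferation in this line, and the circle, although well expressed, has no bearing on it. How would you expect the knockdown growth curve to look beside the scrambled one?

The deciding issue is which RNAs contain the target. The middle of exon 8 is present in both circNEIL3 and linear NEIL3 mRNA, and only the exon 9 to exon 8 junction distinguishes the circle. The siRNA will therefore cleave both, with an effective sequence removing roughly 70–90% of the mRNA. Divergent primers would confirm loss of the circle without revealing this.

Existing glycosylase could delay the effect, but probably not for long. Transduction and selection take roughly a week, while cells double about every 30–40 hours. Four or five doublings dilute the original protein more than tenfold, even without degradation, so it should be near its reduced level at seeding. For illustration, slowing the doubling time from 32 to 44 hours would give about 13,000 cells at day five against 27,000 in controls, with confluence unlikely to erase the gap in a 96-well plate.

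The knockdown curve should therefore fall progressively below the scrambled curve, even though the circle plays no part. The same result would be expected if the circle drove growth. To separate these cases, use two junction-spanning siRNAs and confirm that NEIL3 protein and linear mRNA, assayed outside exons 8 and 9, are unchanged. Under the stated scenario, those curves should overlap the control.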